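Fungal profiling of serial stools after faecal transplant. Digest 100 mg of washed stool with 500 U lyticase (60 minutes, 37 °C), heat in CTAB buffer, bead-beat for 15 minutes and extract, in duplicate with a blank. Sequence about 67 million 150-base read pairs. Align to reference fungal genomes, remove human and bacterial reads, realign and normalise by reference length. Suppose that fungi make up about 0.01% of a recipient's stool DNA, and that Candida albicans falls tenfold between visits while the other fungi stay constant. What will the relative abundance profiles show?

The profiles will show a clear fall in Candida albicans, provided that it starts as a reasonable share of the fungi. The other species will rise in percentage by a common factor while keeping about the same ratios to one another.

At 0.01% of the DNA, fungi supply roughly 6,700 of the 67 million read pairs. If C. albicans accounts for half, its count drops from about 3,350 to about 335. Counting noise at those levels is roughly 2% and 5%, far smaller than a tenfold change. Even a starting share of 5% gives a detectable drop, from about 335 pairs to about 34.

Could sequencing or read assignment create such a change? Human and bacterial reads matching fungal references are the main source of false signal, and the procedure removes them before realignment. Confusion between related fungi, unequal lysis and differences in reference quality act much alike at each visit, so they bias a species' level more than its trend. Stray assignments can move species represented by a handful of reads, but are very unlikely to create or erase a loss of thousands of pairs from a well-characterised genome. The duplicates show the technical scatter, and the blank identifies reagent contaminants.

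Because the profile sums to 100%, the size of the plotted fall depends on the starting share. If C. albicans begins at 50% after length normalisation, it goes from 50 parts in 100 to 5 parts in 55, or about 9%, and every other species rises about 1.8-fold without having grown. If it begins at 5%, it falls to about 0.5% and the others barely move.

Report fungal reads per million total reads alongside the percentages. On that scale, C. albicans falls about tenfold and the other fungi stay level.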